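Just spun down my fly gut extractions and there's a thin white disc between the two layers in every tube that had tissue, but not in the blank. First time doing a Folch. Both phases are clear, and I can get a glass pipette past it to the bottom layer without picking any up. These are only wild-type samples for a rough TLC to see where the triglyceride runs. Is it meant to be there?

Yes, that's normal. The disc is denatured protein and tissue debris, which collects at the interface in a Folch, and that's why the blank has none. Your triglyceride is in the lower chloroform phase.

Take that layer into a glass vial, leaving a little behind to avoid the disc. There's no need to re-extract for a rough TLC. Dry it under nitrogen in the hood, redissolve in about 20 µl of 2:1 chloroform:methanol, and spot it on silica beside a triglyceride standard (a little diluted olive oil will do). In hexane:diethyl ether:acetic acid at 70:30:1, triglyceride runs well up the plate, below the sterol esters, while phospholipids stay at the origin.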